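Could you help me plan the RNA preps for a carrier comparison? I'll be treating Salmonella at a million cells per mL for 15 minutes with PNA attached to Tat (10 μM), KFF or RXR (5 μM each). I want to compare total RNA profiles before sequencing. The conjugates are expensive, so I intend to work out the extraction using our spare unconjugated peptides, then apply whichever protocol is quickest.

Please budget some of each conjugate for that pilot, because spare peptide could lead you to approve the wrong protocol. With Tat-PNA, quick hot formamide lysis leaves 23S and 16S conspicuously shifted even after a column. Neither free Tat nor your other two conjugates at those doses is known to reveal the problem. Mild lysozyme lysis avoids it without any change of column.

I would proceed as follows.

1. Treat five million cells with each targeting conjugate, scrambled conjugate and free peptide, and keep an untreated reference.
2. Hold them in RNAprotect Bacteria for ten minutes, then collect them (21,000 × g, 20 minutes, 4°C).
3. Lyse for five minutes at room temperature using 0.5 mg/mL lysozyme in pH 8.0 TE, vortexing three times.
4. Add 3.5 volumes of RLT, adjust to 60% ethanol, and load miRNeasy columns.
5. Confirm on a urea gel, using 75 ng per lane, that every sample's rRNA matches the reference.

For any mismatch, compare lysis methods on a single divided culture before inferring biology. The evidence is narrow, so recheck whenever you change strain, density or dose.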